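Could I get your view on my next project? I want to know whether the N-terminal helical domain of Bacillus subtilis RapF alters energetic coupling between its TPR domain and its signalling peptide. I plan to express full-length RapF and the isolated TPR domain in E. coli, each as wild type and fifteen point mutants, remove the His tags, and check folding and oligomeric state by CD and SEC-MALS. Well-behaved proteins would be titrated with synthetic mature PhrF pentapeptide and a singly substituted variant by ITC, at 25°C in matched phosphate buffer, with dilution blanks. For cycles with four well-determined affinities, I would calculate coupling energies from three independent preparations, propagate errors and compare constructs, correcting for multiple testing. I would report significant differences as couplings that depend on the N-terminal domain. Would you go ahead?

Calorimetry records all the heat released or absorbed on injection, so I first consider what besides peptide binding could contribute. Dilution and buffer mismatch are covered by your blanks and matched solutions. Proton exchange adds little heat in phosphate, and your couplings come from affinities rather than enthalpies anyway. A mutant could bind with almost no heat and look inactive, but requiring four well-determined affinities keeps it from creating a false coupling.

Next I wonder about the peptide. PhrF lacks aromatic residues, which makes its concentration awkward to measure, and its terminal glutamine can cyclise while its methionine can oxidise. An incorrect active concentration would bias the fitted affinity. However, each peptide is measured against both wild-type and mutant protein, so a consistent proportional error cancels within the cycle. Substantial deterioration between runs should show up as drifting stoichiometry.

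Would the constructs differ if the N-terminal domain had no influence on coupling? Truncation could expose a sticky surface, unfold the repeats or change oligomerisation, but CD and SEC-MALS screen for those problems. It could also simply strengthen or weaken binding throughout. That uniform shift would cancel, leaving the difference between coupling energies near zero, as it should.

The subtler possibility is that RapF changes shape on binding, so two substitutions could appear coupled by shifting the same conformational equilibrium without touching each other. Removing the helical domain could alter that equilibrium. This would undermine a claim about direct contacts, but you are claiming only that energetic coupling depends on the domain, and such a mechanism qualifies. Each comparison combines eight affinities, so errors of 20% apiece would give an uncertainty of roughly 0.3 kcal/mol. Small effects may escape detection, but your error propagation will show that limit.

I would go ahead as planned. I am fairly confident that the risk of a misleading difference is low, because the main artefacts either cancel within the cycles or are caught by checks you already include.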